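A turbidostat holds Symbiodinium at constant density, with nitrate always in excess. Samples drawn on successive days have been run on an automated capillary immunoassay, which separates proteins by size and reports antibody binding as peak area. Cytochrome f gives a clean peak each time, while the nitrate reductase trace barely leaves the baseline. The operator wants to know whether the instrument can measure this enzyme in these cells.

Write the peak area as S = kE + b, where E is the enzyme loaded, k is assay sensitivity and b is background. A flat trace means only that kE is lost in the noise, and either factor could be responsible.

Growth requires enough enzyme to supply nitrogen, which need not be enough to detect. That explanation is untested, but steadily growing Symbiodinium does often show little nitrate reductase. A turbidostat maintains exactly that state, so further daily samples cannot separate low E from low k.

We must therefore raise E, which climbs when starved cells meet nitrate again. Withdraw three cultures, keep them nitrogen-free for four days and sample the baseline. Add 500 μM nitrate under about 150 μmol photons per square metre per second, excluding ammonium because it suppresses the rise. Collect at three and six hours and extract immediately, adjusting these times after a pilot.

Calculate R = (S − b)/C, where C is the cytochrome f area. Purified plant enzyme checks detection independently. If it registers and R rises after resupply, the assay works, and the flat traces probably reflected low abundance.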